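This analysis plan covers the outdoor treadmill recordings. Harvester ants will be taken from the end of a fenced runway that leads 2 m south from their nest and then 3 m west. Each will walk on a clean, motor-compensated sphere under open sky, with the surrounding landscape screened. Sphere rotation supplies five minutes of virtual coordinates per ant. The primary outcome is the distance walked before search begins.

Assign search onset only after testing the headings that follow each turn. The homeward route runs east and then north, and ants can make such a switch without trail chemicals or a recognisable panorama. A first-turn detector could therefore omit an entire leg.

Virtual paths will be segmented at direction changes exceeding 60° and lasting at least 20 cm. Each segment's origin will be reset before its heading is calculated. Segments of the same rank will undergo a Rayleigh test, Z = nr², where n is the number of ants and r the mean resultant length.

A directed second segment whose 95% confidence interval overlaps north, within ±arctan(runway half-width/2 m), will support retracing. Paired circular tests will check the alternative that ants aim from their turns at the virtual nest. Completing the eastward 3 m is not required, as switching after roughly 1.2–2.4 m is plausible.

Distance will accumulate until the first undirected segment. Because support comes from one species walking on the ground, we will check the sphere against ground releases.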